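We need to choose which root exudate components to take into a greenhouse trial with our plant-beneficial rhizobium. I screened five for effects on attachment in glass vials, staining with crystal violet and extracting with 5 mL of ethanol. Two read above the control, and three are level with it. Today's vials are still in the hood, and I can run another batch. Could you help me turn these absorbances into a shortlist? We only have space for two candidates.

Save those vials, and hold off on dropping the three apparent failures. Your ranking assumes that ethanol removed the same proportion of dye under every treatment. A compound that changes the attached layer may also make it hold crystal violet more tightly, so your best candidate could read level with the control. Replication cannot expose that error, but eluting the same vials again can.

Start today's vials at step 3, and take a fresh batch through the whole plan.

1. Include untreated controls and uninoculated blanks with and without each compound. Rinse three times with water, apply 0.05% crystal violet for two minutes, and rinse another three times.
2. Extract for an hour in 5 mL of ethanol with gentle shaking, wetting the entire stained band. Measure at 570 nm.
3. Empty the vials and view them against something white, noting which groups remain purple.
4. Give every vial 5 mL of 10% (v/v) acetic acid, including controls and those that look clear. After an hour, measure at 570 nm against acetic acid.
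5. If any stay colored, repeat the acid step across all groups until the readings are near blank.
6. Build a standard curve in each solvent. Calculate dye mass as blank-corrected absorbance × dilution factor × volume / slope.
7. Add the masses for each vial, and divide the ethanol mass by that sum to obtain recovery.

Rank the compounds by total dye, showing both fractions and confidence intervals for the differences from control. Treat a compound as having no effect on staining only when its interval excludes a useful change.

I cannot predict whether these compounds affect retention, as the evidence covers few treatments. If recovery is nearly complete or equal across groups, your original ranking stands. Before committing greenhouse space, check the finalists with an independent cell count, because extra stain can also mean extra matrix.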